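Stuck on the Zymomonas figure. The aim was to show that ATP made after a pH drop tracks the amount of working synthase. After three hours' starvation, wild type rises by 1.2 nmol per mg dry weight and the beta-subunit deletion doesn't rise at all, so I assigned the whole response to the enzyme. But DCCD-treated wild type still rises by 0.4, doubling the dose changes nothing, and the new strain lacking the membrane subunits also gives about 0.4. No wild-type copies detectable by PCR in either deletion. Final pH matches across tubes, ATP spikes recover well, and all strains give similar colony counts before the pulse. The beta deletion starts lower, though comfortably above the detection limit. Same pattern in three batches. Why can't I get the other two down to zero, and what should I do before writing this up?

The 0.4 is probably real background, and the beta deletion's zero is the misleading result. Two independent ways of blocking proton flow agree, while a starved F1 mutant can also lose substrate-level ATP production. Its lower starting ATP fits that, and colony counts cannot exclude it. Neither the impairment nor the residual rise has an established mechanism.

Split each starved suspension into acid, mock and 5 mM glucose pulses. Glucose yields ATP without the synthase, so a strain responding well below wild type cannot serve as background.

Repeat with 30, 90 and 180 minutes' starvation, and measure ATP, ADP and AMP. A rise in less starved beta mutants would support depletion, while AMP rising alongside ATP would implicate adenylate kinase. If it stays flat with matched pools and a normal glucose response, complement it and try deleting beta in the membrane-subunit mutant, since both residual responders may retain F1.

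For the figure, show all four conditions with their glucose controls. If the membrane-subunit mutant responds normally to glucose, provisionally attribute about 0.8 nmol per mg, two thirds of the response, to coupled synthase. If neither deletion does, leave the share unquantified. Claiming proportionality would need intermediate enzyme levels.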